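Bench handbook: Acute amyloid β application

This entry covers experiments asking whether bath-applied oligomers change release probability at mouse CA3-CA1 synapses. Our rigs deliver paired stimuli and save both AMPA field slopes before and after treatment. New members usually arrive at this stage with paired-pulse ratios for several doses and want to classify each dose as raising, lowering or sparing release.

1. Image each dose with FM1-43 or pHluorin, and trust this most, because it is independent of postsynaptic receptors. Low doses can raise release and high doses can lower it.
2. Never classify a dose as inactive from an unchanged ratio alone. Receptors already desensitized at rest might mask an increase.
3. For corroboration, give both groups 100 µM cyclothiazide to block desensitization, with identical solvent and timing. Allow at least 10 minutes, watching for population spikes because responses can grow.
4. Keep time-matched slices free of cyclothiazide to distinguish its effect from drift. Whether desensitization normally lowers the ratio is contested between labs.
5. Record at intervals including 25 and 50 ms, where differences show best, before and 30 minutes after oligomers or vehicle. Compute mean second slope over mean first slope. A reduced ratio with a bigger first response suggests greater release, and the reverse suggests less.
6. Test masking yourself, since it is unreplicated. In separate slices, add cyclothiazide last and test Δratio(vehicle) − Δratio(oligomers), where Δ is the drug-induced change. Support requires a positive value and a rise in controls.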